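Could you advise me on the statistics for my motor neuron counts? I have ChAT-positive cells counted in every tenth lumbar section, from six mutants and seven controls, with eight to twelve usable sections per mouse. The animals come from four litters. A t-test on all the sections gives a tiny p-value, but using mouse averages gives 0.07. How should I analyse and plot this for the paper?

Use the mouse as your unit, so 0.07 is the relevant result. Pooling sections treats correlated counts as independent and exaggerates significance.

1. Calculate mean neurons per section for each mouse, over matched lumbar levels.
2. Fit a linear model with genotype and litter, provided litters contain both genotypes. Otherwise, use Welch's t-test. A negative binomial mixed model of section counts, with mouse nested in litter, is also valid, but choose before seeing the p-values and report any extra analyses.
3. Plot one dot per mouse, coloured by litter, with group means and 95% confidence intervals.
4. Report the difference, its interval and the exact p-value.

At 0.07, the result is inconclusive. If the claim matters, power an independent cohort, since more mice will help more than extra sections.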